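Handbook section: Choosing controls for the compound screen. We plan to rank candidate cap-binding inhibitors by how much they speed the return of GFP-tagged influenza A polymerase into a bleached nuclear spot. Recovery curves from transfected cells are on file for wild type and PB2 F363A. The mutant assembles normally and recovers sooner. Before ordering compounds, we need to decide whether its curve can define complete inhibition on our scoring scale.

Recovery curves arise largely from contacts with slow cellular partners. F363A loses most RNA polymerase II (Pol II) association, so its roughly fourfold speedup cannot define cap inhibition.

1. Purify candidate controls through tagged PB1 and compare endogenous Pol II per complex with wild type, because assembly checks miss this defect.
2. Verify loss of cap binding and cap-dependent transcription. F404A keeps Pol II association and normal mobility, but labs disagree about its cap defect.
3. If a verified control moves normally, screen by direct binding, because mobility would probably miss inhibitors.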